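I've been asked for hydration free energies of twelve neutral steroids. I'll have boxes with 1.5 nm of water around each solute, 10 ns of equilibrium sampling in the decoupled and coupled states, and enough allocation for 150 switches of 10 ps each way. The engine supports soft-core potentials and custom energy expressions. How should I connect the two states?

Box size is the usual anxiety, but neutral molecules with that much padding should have negligible finite-size error. What bothers me is that I'm forcing a large, sudden reorganisation against the clock. Anything driven faster than it can reorganise gets stranded in its old configuration, builds up strain, and releases it as heat. The outward and return journeys then follow different routes.

For me the stranded configuration is water sitting where four fused rings are appearing. Linear coupling will evict it late, inflating the insertion work and separating the forward distribution from the negated backward one. With little overlap, I could end up ranking steroids by noise.

So I want coupling that responds when a trajectory falls behind. Enveloping distribution sampling can do this on top of the soft cores, provided that its parameter s is negative. The customary positive value favours whichever state is already lower in energy, which would let the water stay. A negative one draws the gap ΔU = U_B − U_A toward an offset E, clearing the cavity sooner and wasting less work.

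From the decoupled (A) and coupled (B) runs, I'll take the gap's means μ and standard deviations σ, checking that singular overlaps don't dominate. I'll move E linearly from μ_A to μ_B and start at s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B), tuning the prefactor on pilot dissipation. The work must include the moving offset, and I'll add E(1) = μ_B to the A-to-B Bennett estimate.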